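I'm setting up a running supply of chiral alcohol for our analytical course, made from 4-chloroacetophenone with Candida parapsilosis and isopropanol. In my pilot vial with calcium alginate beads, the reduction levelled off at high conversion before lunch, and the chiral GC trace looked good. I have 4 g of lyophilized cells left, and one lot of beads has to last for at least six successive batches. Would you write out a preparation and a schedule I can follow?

Calcium alginate suits this job. I would suggest zinc as the gelling ion if you had a stubborn ketone to reduce once, because fresh zinc beads of this yeast can push slow reactions considerably further. Yours finishes in a morning, so the two gels should reach much the same endpoint. You also need six batches, and by that stage zinc beads have typically lost much more activity than calcium beads. Proceed in the ordinary way.

1. Stir 0.8 g of sodium alginate into 40 mL of water at 50 °C until it dissolves. Let it cool so that you do not heat the cells.
2. Suspend your 4 g of cells in 20 mL of water, combine the two liquids and stir for an hour.
3. Let the mixture fall dropwise into chilled 2% w/v calcium chloride, aiming for beads 1.5–2 mm across.
4. Leave them to harden for 12 hours, then rinse three times with 50 mM Tris at pH 7.5.
5. For each mL of 25 mM Tris at pH 7.0, add 0.3 g of beads. Bring the ketone to 10 mM and the isopropanol to 4% v/v, and shake at 30 °C.
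6. Sample the first batch at 2, 4, 8 and 24 hours to establish a harvest time, and verify the enantiomeric excess.
7. Sieve out the beads, rinse them with Tris and move them into fresh reaction mixture. Extract your product from the liquid.
8. Measure conversion at the same early time in every batch to follow the loss of activity.

Calcium beads wear out too. Plan on having less than half the starting activity by the sixth batch, and allow longer for the later runs. That estimate rests on little evidence, so let your own GC readings decide when each batch is finished.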